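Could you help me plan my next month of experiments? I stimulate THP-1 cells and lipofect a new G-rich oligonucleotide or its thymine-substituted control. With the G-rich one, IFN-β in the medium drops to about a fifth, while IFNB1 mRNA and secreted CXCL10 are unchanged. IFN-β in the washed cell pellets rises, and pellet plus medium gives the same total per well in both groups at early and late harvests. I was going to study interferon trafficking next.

The pellet and medium add up to the same total at both harvests. Your cells are making the usual amount of interferon from the usual amount of mRNA, and the portion missing from the medium is still with the cells.

Translation becomes the concern when interferon protein is missing altogether despite preserved mRNA. Transfected G-rich DNA can cause that through a global shutdown, which CXCL10 escapes, so normal CXCL10 offers no reassurance. Your totals show that lost synthesis does not explain this result. You can go ahead with trafficking without running polysome gradients.

1. Repeat the time course with untreated cells and with stimulated cells receiving equal masses of either oligonucleotide. Add a stimulated group treated with brefeldin A as a positive control for retention, and record viability as usual.

2. Measure IFN-β in medium and washed pellets at each time. Prepare standards in the matching medium or lysis buffer, and convert concentrations into amounts per well.

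3. Calculate the secreted fraction as the amount in medium divided by the amount in medium plus pellet. Compare this across independent experiments.

4. Stain intact and permeabilized cells for IFN-β. This distinguishes protein stuck to the surface from protein held inside.

5. If it is inside, co-stain for endoplasmic reticulum, Golgi and endosomal markers. Accumulation early in the secretory pathway suggests impaired export, whereas an endosomal signal raises the possibility of reuptake.

6. Measure the secreted fraction of a few other proteins before calling the effect specific to interferon, and confirm it with another oligonucleotide batch.

For now, report that the oligonucleotide shifts IFN-β from the medium to the cell-associated pool without changing the total. The localization experiments should tell you which transport step to pursue.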